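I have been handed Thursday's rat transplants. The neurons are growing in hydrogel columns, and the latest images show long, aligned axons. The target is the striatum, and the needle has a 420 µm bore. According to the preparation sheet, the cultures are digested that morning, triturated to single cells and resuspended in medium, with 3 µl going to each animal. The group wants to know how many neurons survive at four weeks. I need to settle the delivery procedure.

Most people would load a microsyringe, lower the open needle and inject slowly. Is there any reason to do more here?

There would be if I were implanting the columns whole. Brain tissue can push into a bore this size during descent and compact a soft, organised graft. That calls for a sealed, pre-slit sheath, torn open at depth before the needle is retracted over a stationary plunger. But these cultures will be single cells in medium by the time I load them. They will have no tract or cell body zone to preserve, and a sheath would widen the wound for nothing. Ordinary injection is right.

I will count viable cells, adjust the concentration and mix gently before each loading. After opening the dura, I will descend to the coordinates, deliver the 3 µl over several minutes, wait a few more to limit reflux, and withdraw slowly. I will recheck viability in the leftover suspension. At four weeks, I will express surviving graft neurons relative to the viable cell dose.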